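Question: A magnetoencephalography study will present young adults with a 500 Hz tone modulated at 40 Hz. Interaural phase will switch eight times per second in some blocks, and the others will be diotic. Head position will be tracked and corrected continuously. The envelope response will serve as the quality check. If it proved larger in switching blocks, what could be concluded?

Model answer: A change in distance from the sensors is the first suspect, but head position is already corrected.

More telling is that the check rests on one spectral location that two processes can reach. Whatever arrives there is attributed to the process we had in mind. Biochemists overestimate lipid attachment to the protein LC3B in this way, because a soluble intermediate can run in the product's gel band.

Here the extra occupant is the switching response's fifth harmonic, at 40 Hz. It could make sound diotic blocks seem inferior, so no difference in quality follows.

In EEG, periodic switching tends to increase the 40 Hz peak, possibly through such harmonics, despite the suppression that follows isolated phase changes. With magnetic sensors and this switch rate, that is only a suspicion. I would look for switching peaks at 32 and 48 Hz comparable to the difference between conditions and, if they appeared, assess quality from nonharmonic noise bins. I would also pilot 80 Hz modulation, where weaker harmonics should make the check safer, confirming that the envelope response remains measurable and that 72 and 88 Hz are quiet.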